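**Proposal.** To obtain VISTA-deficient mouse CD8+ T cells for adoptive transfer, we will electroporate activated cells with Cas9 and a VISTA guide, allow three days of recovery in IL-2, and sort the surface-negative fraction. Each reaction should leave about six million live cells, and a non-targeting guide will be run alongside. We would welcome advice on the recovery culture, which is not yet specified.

**Review.** The sort treats a missing protein as proof of a disrupted gene. That inference holds only while intact cells reliably show the protein. If ordinary handling can also make them negative, selection stops distinguishing the cells you want from the rest.

In this protocol, any unedited cell that loses VISTA during recovery will enter the collection gate. You would overestimate editing and transfer a mixture believed to be pure, weakening any phenotype.

A customary recovery at around 1 × 10⁶/mL invites this. Activated mouse CD8+ cells seeded below roughly 3 × 10⁶/mL lose surface VISTA within 24 hours, through an unknown mechanism, while dense ones retain it for at least three days.

Specify a live count after electroporation and a minimum of 3 × 10⁶/mL. Six million survivors then need at most 2 mL, or ten 200 µL wells of a 96-well plate. Match the control's live density, and refresh the medium at constant volume. Since the threshold rests on one laboratory's work, stain the non-targeting cells at 24 hours and on sorting day, and sort only if they remain clearly positive.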